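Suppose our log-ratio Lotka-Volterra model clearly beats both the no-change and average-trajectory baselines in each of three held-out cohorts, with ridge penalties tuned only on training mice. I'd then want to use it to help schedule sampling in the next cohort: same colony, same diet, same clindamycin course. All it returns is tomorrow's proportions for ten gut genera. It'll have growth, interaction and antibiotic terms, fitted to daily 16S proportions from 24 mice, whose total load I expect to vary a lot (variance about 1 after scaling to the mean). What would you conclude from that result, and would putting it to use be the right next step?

A variance of about 1 after scaling means that the standard deviation of total load is as large as its mean, so samples will commonly differ severalfold. In Lotka-Volterra dynamics, interactions depend on absolute abundance, which is load multiplied by proportion. A model fitted to proportions effectively folds a typical load into its coefficients, and here the variation it ignores is comparable to the term it keeps. The fitted interactions could therefore differ from the real ones in size or even sign.

That would matter if you were claiming that one genus suppresses another. Your only output, however, is tomorrow's proportions, and those are exactly what the held-out cohorts test. Their loads vary too, so whatever error the approximation causes is already included in the score. Measuring absolute abundance would answer a question that your scheduling does not depend on.

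Overfitting is conceivable, with roughly 110 coefficients supported by 24 mice whose successive days are correlated. But the penalties were tuned only on training animals, and fitted noise is very unlikely to win clearly in three separate cohorts. Nor would the win come merely from communities changing slowly, since the no-change baseline captures that, or from reproducing the large, stereotyped clindamycin crash, since the average trajectory captures that. Transfer to new conditions is a small concern because the colony, diet and course stay the same, and the held-out cohorts already sample ordinary variation between batches.

I would conclude that the model has real, repeatable skill at forecasting next-day composition under this protocol, without that establishing any ecological mechanism. Helping to choose when to sample is a modest use that matches the skill demonstrated. If the result comes out as you describe, put it to use in the next cohort.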